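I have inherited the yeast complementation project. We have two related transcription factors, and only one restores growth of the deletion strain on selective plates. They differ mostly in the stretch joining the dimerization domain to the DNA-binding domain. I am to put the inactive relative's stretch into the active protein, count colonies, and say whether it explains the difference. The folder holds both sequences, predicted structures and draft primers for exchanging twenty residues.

Twenty for twenty looks tidy, but what is the twentieth residue? Both DNA-binding domains open with a basic run, and I count five residues in the donor's against four in the recipient's. Counting backward from a conserved position has put the donor's first lysine in the insert. Poor growth could then reflect a foreign linker or an extended DNA-binding motif, and my plates couldn't tell me which.

I'll redraw the alignment with the runs matched at their first and last residues, leaving a gap inside the recipient's. My insert will begin after the last structurally equivalent residue of the dimerization domain and finish before the donor's run. The recipient's whole run follows. That makes the protein one residue shorter, which I accept. Then I'll read both joins to confirm nothing extends the run.

I know the evidence for this is narrow and comes from mouse reprogramming, so I'll keep the lysine-containing design for comparison. Both get plated beside wild type at similar protein levels, and I'll blame the linker only for the loss they share.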